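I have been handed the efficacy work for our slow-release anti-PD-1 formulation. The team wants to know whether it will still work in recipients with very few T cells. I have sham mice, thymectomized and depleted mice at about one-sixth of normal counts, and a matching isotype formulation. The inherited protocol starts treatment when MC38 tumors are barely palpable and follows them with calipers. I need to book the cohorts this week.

What would success under that protocol tell me? The leftover T cells still function, and they could be plenty for such a small target. I might credit our formulation with overcoming a deficit that I never challenged.

I need a size pilot first, with barely palpable, intermediate and 100–200 mm³ tumors. Both hosts go in, each with its isotype control, because responding shams alone cannot show me a gap. Other groups get conflicting results with large MC38 tumors, so I must find out how ours behave.

If some size separates the hosts, I will use it. If big tumors ignore treatment even in shams, I will try 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin in all arms at 100–150 mm³, then dose two days later. The released antigen probably demands more T-cell expansion than depleted mice can supply.

That fallback has little evidence behind it and may not suit slow release. I will check that chemoradiotherapy only delays growth in shams and that our antibody adds benefit. Then I can test host × treatment × time on log volume in a mixed model.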